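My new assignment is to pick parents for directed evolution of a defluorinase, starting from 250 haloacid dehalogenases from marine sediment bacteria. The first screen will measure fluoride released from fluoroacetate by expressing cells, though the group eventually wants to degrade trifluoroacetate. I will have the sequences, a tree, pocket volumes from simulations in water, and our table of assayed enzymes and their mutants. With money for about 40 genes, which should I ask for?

Sorting by pocket volume is tempting, but that quantity does not tell defluorinators from the rest in water-only simulations. I could lose good parents that way. The tree will not rescue me, since both kinds share clades. Even active-site identity is insufficient: in one homolog pair, a copied active site gives just dechlorination, and weak defluorination appears when the final 41 residues come along too. I want every position in my alignment.

The main job is finding out whether a model beats simply looking up the closest assayed relative. I will cluster our table, tie each mutant to its parent, and lock away entire clusters. On the remainder I will fit a 1,000-tree random forest, with stratified 80/20 splits and 10-fold cross-validation repeated three times for tuning. Then both rankings face the locked clusters.

Next I will spend about twelve genes on varied high and low scorers, adding known positives and negatives. Phosphate over 100 µM disturbs the readout, so the cells get two 2 mL washes in 20 mM HEPES at pH 8. I will resuspend them in 1 mL and give them 1 mM fluoroacetate for 24 hours at 37 °C.

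Each 200 µL of supernatant gets 40 µL of freshly mixed reagent (7.8 M HCl, 400 µM xylenol orange, 250 µM zirconium). I have 15 minutes to read A480/A540 against standards in negative-control supernatant. Above 1.8 means more than 100 µM fluoride, and below 1.2 means less than 10 µM. Chloride release from 30 mM chloroacetate will show which negatives are functioning dehalogenases. Hits need purified protein and ion chromatography, and then their own trifluoroacetate assay, since fluoroacetate activity does not establish that reaction.

Should the forest win and enrich, I will buy mostly diverse genes above 0.8, a line I am only penciling in, and a few at 0.5 or lower. Failing that, I will use nearest relatives if they predict well, and breadth otherwise. For now, I am requesting only the pilot dozen.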